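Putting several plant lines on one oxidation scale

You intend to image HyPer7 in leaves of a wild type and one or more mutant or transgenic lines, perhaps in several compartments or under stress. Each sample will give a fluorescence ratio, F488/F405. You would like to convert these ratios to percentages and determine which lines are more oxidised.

The usual conversion sets each group's zero with DTT, but DTT can leave the sensor more oxidised. In Nicotiana benthamiana it raises the ratio in NahG cytosol and plasmodesmata, and at wild-type plasmodesmata carrying targeted ascorbate peroxidase. The inflated zero understates oxidation and can produce false differences between lines. A normal resting ratio does not rule this out.

For those tissues, leave DTT out of the calibration. For others, where the reversal is not established, infiltrate matched leaves of several plants with water or 10 mM DTT. Compare raw ratios at three minutes, separately for every genotype, compartment and condition.

If the ratio clearly falls in all groups, use the DTT readings as Rmin. Measure Rmax for each genotype and compartment with 10 mM peroxide at three minutes, in tissue without added peroxidase, and report 100 × (R − Rmin)/(Rmax − Rmin) as an operational index.

If any group shows no clear fall, or is one of the affected tissues above, compare all the lines by raw ratio or by ratio relative to wild-type mock.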